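A perfect barcode match can name the wrong species

A 100% BLAST match, even to a complete mitochondrial genome, can give the wrong species. The roughly 400 bp 16S barcode of the tick *Ixodes acuminatus* perfectly matches GenBank mitogenome JN248424.2, labelled *I. ricinus*. In a 16S tree, that record groups with *I. acuminatus*, apart from other *I. ricinus*. Accepting the hit, or choosing that mitogenome as your reference, records a different tick as Europe's main Lyme vector.

The work at risk is naming specimens by their top hit or building a reference set from one record per species. Be alert when one record matches perfectly while others bearing its name are distant, or when a plausible species has no reference for your marker. BLAST cannot return a name that its database lacks, so no competing hit from that species warns you. Tightening the identity cutoff cannot help, because a perfect match passes every cutoff.

The likely explanation for this match is that the record is faulty, at least in its 16S region, although how that came about is unknown. Alternatively, its source tick could have carried another species' mitochondria.

Before trusting a hit or reference, search GenBank for each plausible species and its synonyms at your marker. Then align the exact amplicon region from your query, its top hit and several independently identified records per species, and build a bootstrapped maximum-likelihood tree. Check that both query and hit group with the other members of the named species, and that the alternatives are represented.

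A workable way to confirm the name is to combine morphology with a second marker such as COI. For *I. acuminatus*, COI groups with its proposed synonym, *I. redikorzevi*, rather than with *I. ricinus*. You can fill gaps in the references by sequencing two to five morphologically identified specimens per species. If a reference falls outside its named species, the first thing to try is setting it aside pending verification, then testing the revised database on known specimens that were left out of it.

The problem is established for this one record and marker. For several other ticks with references under their own names, including members of the *I. ricinus* complex, BLAST agrees with morphology on both markers. That does not tell you how often other records mislead, so run the same check for other species and markers.

Accept the name when the query and hit cluster with independently identified members of that species and the plausible alternatives are represented. Otherwise, even at 100% identity, keep the specimen and leave the name provisional until morphology and a second marker support it.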